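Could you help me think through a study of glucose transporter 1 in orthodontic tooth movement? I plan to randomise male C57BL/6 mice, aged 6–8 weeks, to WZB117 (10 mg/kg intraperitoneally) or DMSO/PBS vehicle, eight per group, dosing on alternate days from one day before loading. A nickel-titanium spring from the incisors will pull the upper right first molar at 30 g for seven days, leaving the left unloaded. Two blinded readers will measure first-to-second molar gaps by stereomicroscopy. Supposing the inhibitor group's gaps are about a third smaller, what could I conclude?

Tooth movement over seven days reflects initial displacement within the periodontal ligament, followed by osteoclastic resorption on the compressed side. Mouse molars normally touch, so the gap is a reasonable measure of movement, and the unloaded side checks for spontaneous separation.

One concern is that systemic WZB117 could make the jawbone denser, slowing movement regardless of the response to force. To explain a one-third reduction, however, the change would have to be substantial and develop early. Dosing starts only one day before loading and totals about four injections. Even in growing mice, background density is unlikely to shift enough in that time, whereas force-induced resorption is rapid and open to inhibition. Micro-CT of the unloaded side could confirm this, but the comparison does not depend on it.

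A separate limit concerns attribution. WZB117 reaches many cell types and can inhibit other glucose transporters, including GLUT4. This leaves the treatment effect intact, but gap measurements cannot distinguish an action on ligament cell signalling from one on osteoclasts themselves.

Provided the confidence interval excludes no effect, the conclusion is that systemic WZB117 reduces seven-day orthodontic tooth movement by about a third in young male mice, most likely by dampening force-induced bone remodelling. That supports a contribution from GLUT1-mediated glucose uptake. Assigning the effect specifically to GLUT1 in a particular cell type would take further evidence, such as conditional deletion.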